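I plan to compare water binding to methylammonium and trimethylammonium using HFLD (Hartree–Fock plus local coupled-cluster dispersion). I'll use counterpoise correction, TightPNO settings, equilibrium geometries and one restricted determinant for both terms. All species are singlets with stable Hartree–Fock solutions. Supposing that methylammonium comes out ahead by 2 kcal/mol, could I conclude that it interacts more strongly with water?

Best answer. You're letting the determinant that one term requires supply the other term too, which can needlessly cost accuracy. With aromatic radical cations and water, it does. There the Hartree–Fock part is better taken from an unrestricted calculation, perhaps because the unpaired electron polarizes the spins of the others.

For that choice to matter, though, the restricted and unrestricted descriptions must differ. Your ions are protonated amines, with every electron paired, and their solutions are stable. An unrestricted calculation would return the same orbitals and the same energy, so the restriction costs you nothing.

Yes, then, you could read the result in the normal way. Take the counterpoise-corrected restricted Hartree–Fock interaction energy, add the dispersion from that same determinant, and report that methylammonium has the stronger interaction with water at this level of theory.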